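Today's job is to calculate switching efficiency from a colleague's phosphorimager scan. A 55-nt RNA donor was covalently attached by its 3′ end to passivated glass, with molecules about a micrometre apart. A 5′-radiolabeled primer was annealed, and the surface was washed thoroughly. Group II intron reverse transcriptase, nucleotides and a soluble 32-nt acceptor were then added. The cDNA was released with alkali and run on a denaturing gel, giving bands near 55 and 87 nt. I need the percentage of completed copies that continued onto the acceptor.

Before assigning the upper band by size, I should think about which templates the enzyme could reach.

In an ordinary solution reaction, it can finish one donor and jump to another, either internally or at the end, even when that end is blocked. Unannealed primer may also start directly at a template end. Both routes can give a cDNA of about the expected length with no acceptor in it. In that setting I would sequence the longer bands and credit only their acceptor-containing share.

These donors, however, were fixed about a micrometre apart. A 55-nt RNA spans only a few tens of nanometres even when stretched, so a finished copy has essentially no second donor within reach. The wash removed loose donor and free primer before the enzyme arrived. The only new template available was the acceptor, and the usual reading of the gel holds.

1. I will confirm that the scan is unsaturated and subtract local background from each region.
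2. I will measure U, the completed but unswitched signal near 55 nt. This includes any band just above it from non-templated additions, since those molecules have not switched.
3. I will leave out unextended primer and incomplete donor copies, because the question concerns molecules that reached the donor's end.
4. I will measure S, the signal near 87 nt plus any higher bands spaced by one acceptor length. A molecule that copied two acceptors still carries one label and counts once.
5. I will leave the intensities uncorrected for length, because end labeling already makes signal proportional to the number of molecules.
6. I will calculate percent switched = 100 × S / (U + S) for each lane.

That value goes back to my colleague as the switching efficiency on this surface, along with the acceptor concentration and reaction time.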